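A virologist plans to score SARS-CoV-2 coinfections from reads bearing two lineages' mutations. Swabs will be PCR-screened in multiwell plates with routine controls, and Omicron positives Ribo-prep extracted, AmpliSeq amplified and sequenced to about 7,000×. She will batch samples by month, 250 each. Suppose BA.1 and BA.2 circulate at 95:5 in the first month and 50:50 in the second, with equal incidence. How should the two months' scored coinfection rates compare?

A coinfection is scored only when the two infecting viruses belong to different lineages. If infections are acquired independently, the chance that a pair consists of one BA.1 and one BA.2 is twice the product of their frequencies. That is 2 × 0.95 × 0.05 = 0.095 in the first month and 2 × 0.5 × 0.5 = 0.5 in the second. Equal incidence should give similar rates of double infection, so the visible rate rises by 0.5/0.095, or about 5.3-fold.

Could carryover between wells change this? It can certainly create mixed reads, which deep amplicon sequencing will detect and routine controls can miss when transfer is sporadic. However, contamination is also visible only when donor and recipient carry different lineages. Because samples are batched by month, those pairings follow the same probabilities of 0.095 and 0.5. With similar handling, false and true mixtures rise by the same factor, leaving the expected ratio intact. This also means that the rise cannot itself authenticate the coinfections, which would require fresh extraction from the original swabs.

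The counts will be small. If, for illustration, 2% of samples contained material from two infections, she would expect roughly 0.5 and 2.5 scored cases among 250, so the observed ratio could vary widely and the first month could have none.

The expected scored coinfection rate is about five times higher in the second month, despite unchanged incidence.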